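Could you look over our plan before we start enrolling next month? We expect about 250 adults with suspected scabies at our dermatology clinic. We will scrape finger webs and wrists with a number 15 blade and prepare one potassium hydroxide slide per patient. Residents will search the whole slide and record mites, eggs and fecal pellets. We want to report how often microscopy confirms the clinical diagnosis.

Your form needs two more columns. Cut mites and hatched shells are easily passed over as debris, and may cost you up to a third of your positives however thoroughly residents search.

1. Teach mite fragments from photographs. Include pieces bearing mouthparts, lone legs and body pieces, which may show just a bristle or a few spines.
2. Teach eggshell fragments likewise, covering halves joined in a V, single boat-like halves, slivers and irregular scraps.
3. At 100×, record both separately from mites (mouthparts and most of the body within one field), eggs (complete shells) and pellets (piles only).
4. Before discarding slides, photograph slivers and scraps for a colleague to review. Require two experienced readers to agree on pellet-only positives.
5. Report slides with any accepted feature over all slides read. Repeat using your original three columns, then again without positives resting solely on slivers or scraps.

The one-third estimate has limited support, so rely on your own comparison. Remind clinicians that patients with five empty columns can still have scabies.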